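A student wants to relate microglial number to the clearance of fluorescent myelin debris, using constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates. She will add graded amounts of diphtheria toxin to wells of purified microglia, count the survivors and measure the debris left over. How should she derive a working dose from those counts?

A toxin's effect can come from any susceptible population it reaches. Injected intraperitoneally in this cross, it depletes lung interstitial macrophages at doses below those that reduce microglia, which confounds interpretation. These wells contain only microglia, so no other population contributes.

Survival at each concentration is therefore the live count in treated wells divided by that in vehicle wells of the same genotype. The same ratio in receptor-negative cultures reveals nonspecific toxicity. She should titrate as usual, choosing the lowest concentration that gives her desired loss while leaving receptor-negative cells intact.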